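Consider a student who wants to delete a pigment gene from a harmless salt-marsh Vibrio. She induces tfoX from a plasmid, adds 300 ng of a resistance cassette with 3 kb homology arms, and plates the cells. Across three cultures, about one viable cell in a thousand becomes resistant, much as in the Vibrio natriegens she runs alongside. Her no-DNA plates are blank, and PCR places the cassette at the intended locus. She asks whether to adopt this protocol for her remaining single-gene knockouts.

She should adopt it. When a Vibrio transforms poorly despite tfoX induction, it may lack enough QstR, the second regulator needed for DNA uptake and integration, and expressing both is worth testing. But look at her frequency. One in a thousand, level with a strong transformer, tells us that her cells already supply enough QstR, so adding more would probably gain little. She can keep her plasmid, build a donor for each remaining gene, and carry on with no-DNA controls and PCR confirmation of each knockout.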